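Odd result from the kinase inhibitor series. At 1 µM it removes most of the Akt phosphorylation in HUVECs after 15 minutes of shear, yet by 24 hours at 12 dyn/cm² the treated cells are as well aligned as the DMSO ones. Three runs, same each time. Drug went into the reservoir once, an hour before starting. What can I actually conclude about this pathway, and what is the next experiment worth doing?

You can conclude that alignment at 24 hours doesn't need the full early Akt response in your medium. The pathway could still matter, because the drug may fade or be absorbed by tubing, signalling may rebound, or residual activity may suffice.

Next, compare DMSO, a single dose, and drug-containing medium replaced every 8 hours, matching medium changes across arms by returning the single-dose arm's own medium. Measure phospho-Akt, phospho-PRAS40 and alignment at 15 minutes, 8 hours (before redosing) and 24 hours.

- If only redosing sustains inhibition and blocks alignment, exposure was the problem. Confirm with an unrelated inhibitor.
- If inhibition holds and cells align on schedule, Akt is probably dispensable here. If you use EBM-2, repeat alongside M199 at matched serum. VEGFR2, upstream of Akt, can be activated yet unnecessary for alignment in EBM-2 while required in M199, though Akt may not behave likewise.
- If signalling returns, test the spent medium on fresh, VEGF-stimulated cells. Continued inhibition points to cellular rebound.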